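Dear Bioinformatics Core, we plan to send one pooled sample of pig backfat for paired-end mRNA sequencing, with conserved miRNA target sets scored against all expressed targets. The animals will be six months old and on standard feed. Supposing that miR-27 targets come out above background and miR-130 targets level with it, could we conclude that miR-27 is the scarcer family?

Dear colleague,

That inference asks a measure of suppression to keep working past the point of no suppression. Such measures tend to bottom out, leaving any further differences to reflect whatever else distinguishes the things measured.

Your two scores would come from different sets of genes, neither visibly repressed. In mouse and human tissues, lowered targets suggest abundance, but raised targets indicate no detectably greater scarcity than unshifted ones, probably because many unshifted families are already too rare to act. We suspect that pig behaves similarly, so you could report a difference that isn't there.

Please describe both families as showing "no detected repression". We will compare their targets' 3′UTRs, since raised sets tend to have longer, GC-poorer ones, which may contribute to the shift. To learn which family is scarcer, reserve total RNA with the small RNAs retained, and measure both by RT-PCR against standard curves.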